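A soil bacterium given a heavy dose of ultraviolet light may yield hardly any extra mutants, although a small dose yields plenty. The heavy dose probably kills cells that would have been counted, and regrowth hides the loss.

Likewise, adding too much of a short linker to certain polymers makes them soften at a lower temperature. Linkers probably curl into rings instead of joining chains, while nitrogen content still looks correct. In both cases, output peaks at moderate treatment, and a reassuring sign conceals the overshoot.

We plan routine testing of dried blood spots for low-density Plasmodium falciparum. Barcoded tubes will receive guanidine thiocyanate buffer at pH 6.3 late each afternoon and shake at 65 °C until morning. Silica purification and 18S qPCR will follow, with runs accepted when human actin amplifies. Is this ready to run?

Incubation time is our dose, and actin, like nitrogen content, measures something other than the wanted product. Those cases cannot tell us what happens to DNA, but overnight lysis in this system can erase the parasite signal while actin improves. The mechanism is unknown. As written, the plan would approve runs that miss infections, so amend it first.

1. Lyse for one hour at 65 °C for 18S, or two hours for the long kelch13 amplicon.
2. Bind, wash and elute immediately. Leave late arrivals dry until morning.
3. Include a blank and a low-density positive spot. Reject the batch's negatives if the positive fails, whatever actin shows.
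4. Test any change against the short incubation on at least three low-density spots, in duplicate reactions, and choose by parasite Ct.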